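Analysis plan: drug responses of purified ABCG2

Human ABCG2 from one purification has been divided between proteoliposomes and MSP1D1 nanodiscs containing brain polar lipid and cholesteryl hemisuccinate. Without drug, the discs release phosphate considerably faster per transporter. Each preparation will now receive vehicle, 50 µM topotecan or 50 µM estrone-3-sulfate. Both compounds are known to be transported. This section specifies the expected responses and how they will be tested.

We predict that both compounds will stimulate liposomes, while in discs estrone-3-sulfate will raise hydrolysis and topotecan will lower it. Treating the fast disc baseline as a ceiling would miss both changes. A substrate reduces activity whenever its loaded cycle is slower than the empty one, and the bulkier topotecan probably delays transporter closure.

Each drug will be compared with vehicle in the same membrane system, using two-sided tests and reporting absolute rates alongside ratios. A decrease will not count as evidence against transport. Because support for this reversal is limited, we will check it in an independent reconstitution.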